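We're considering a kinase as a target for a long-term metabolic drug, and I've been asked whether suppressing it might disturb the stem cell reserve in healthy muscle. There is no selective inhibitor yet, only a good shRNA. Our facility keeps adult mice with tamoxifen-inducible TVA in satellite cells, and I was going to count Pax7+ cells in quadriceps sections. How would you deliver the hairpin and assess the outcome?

Use concentrated RCAS carrying mCherry and your shRNA, injected by tail vein on three successive days, beginning three days after tamoxifen. Although it favors cycling cells, repeated dosing can transduce enough satellite cells without injury, which would itself activate them.

Pax7 totals can hide activation, so score labeled single cells three weeks later. With a scrambled hairpin, expect Pax7 in over 95% and MyoD in under 5%. More MyoD, and more labeled fibers per labeled single cell, signal lost quiescence.

This hasn't worked uniformly elsewhere, so check your labeled fraction in a few mice first.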